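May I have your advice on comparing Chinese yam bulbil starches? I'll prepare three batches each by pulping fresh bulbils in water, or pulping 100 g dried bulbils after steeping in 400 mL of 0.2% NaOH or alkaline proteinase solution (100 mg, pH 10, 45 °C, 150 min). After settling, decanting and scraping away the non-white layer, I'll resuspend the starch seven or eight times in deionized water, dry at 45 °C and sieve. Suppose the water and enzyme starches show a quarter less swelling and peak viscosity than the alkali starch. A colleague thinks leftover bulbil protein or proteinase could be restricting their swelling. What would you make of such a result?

I would take it as a real effect of the isolation method, provided the gap clearly exceeds your batch variation. Alkali steeping gives a starch that swells more and makes a thicker paste, and leftover protein is unlikely to explain a difference that large.

Consider the proteinase first. You add only 100 mg to 100 g of bulbils, or 0.1% before any washing, and it is soluble. Even if each decanting left a fifth of the liquid behind, seven washes would dilute it roughly 80,000-fold. The water preparation never receives it, yet swells just as little.

The bulbils' own protein is also largely soluble or removed with the non-white layer. Yam granules are not embedded in the tenacious protein matrix that makes rice starch hard to clean, so after your scraping and washing I would expect roughly a few tenths of a percent at most, too little to plausibly cost a quarter of the swelling. Moreover, if protein were the restraint, digesting it should move the enzyme starch towards the alkali starch, whereas it matches the water starch.

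The likelier explanation is that 0.2% NaOH, at roughly pH 12.7, loosens the granules' internal structure and leaches some amylose, letting them take up more water and reach a higher peak viscosity. I would run the comparison as planned and regard the water and enzyme preparations as closer to the native starch.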